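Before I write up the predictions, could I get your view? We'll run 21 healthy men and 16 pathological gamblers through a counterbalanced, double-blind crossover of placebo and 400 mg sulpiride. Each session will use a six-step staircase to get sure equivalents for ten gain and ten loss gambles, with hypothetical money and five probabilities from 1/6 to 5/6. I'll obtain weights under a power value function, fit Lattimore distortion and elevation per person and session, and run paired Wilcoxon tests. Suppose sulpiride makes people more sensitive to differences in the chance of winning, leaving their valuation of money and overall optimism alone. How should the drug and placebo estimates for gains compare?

In the Lattimore function, w(p) = δp^γ / [δp^γ + (1−p)^γ], γ governs sensitivity to probability and δ governs elevation. Greater sensitivity would spread the sure equivalents further apart between 1/6 and 5/6. Could your choice of equations manufacture that? Other forms would shift the numbers, but both sessions get the same equations, valuation is unchanged, and any reasonable two-parameter curve would register that wider spread as a steeper slope. So the direction should hold.

For gains, expect a higher γ on sulpiride than on placebo, meaning less distortion as it moves towards 1 from the usual inverse S, with less overweighting of long shots and less underweighting of likely wins. Elevation should stay about the same.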